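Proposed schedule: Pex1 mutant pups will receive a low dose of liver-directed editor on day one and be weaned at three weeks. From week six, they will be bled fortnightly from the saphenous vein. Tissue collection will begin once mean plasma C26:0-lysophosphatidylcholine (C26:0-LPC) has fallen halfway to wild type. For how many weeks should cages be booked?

Comments: The timetable waits on one compound as a signal of wider recovery. Pools fed and drained by different routes can respond early, late or not at all, so such a trigger may never fire.

Here you would keep bleeding mice whose livers had already improved, and probably blame the dose. In this model, C26:0-LPC stays near untreated levels through 16 weeks in plasma and liver, while total hepatic C26:0 approaches wild type. Both the cause and the later course are unknown. Revise as follows:

1. Book 16 weeks, with fixed collections at 6 and 16, each including untreated and wild-type controls.
2. Judge efficacy on total hepatic C26:0, phytanic and pristanic acids, and C27 bile acid intermediates. At low dose, expect fatty acid rescue to be partial early and nearly complete late.
3. Measure C26:0-LPC in the same animals, predict no fall, and let no date depend on it.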